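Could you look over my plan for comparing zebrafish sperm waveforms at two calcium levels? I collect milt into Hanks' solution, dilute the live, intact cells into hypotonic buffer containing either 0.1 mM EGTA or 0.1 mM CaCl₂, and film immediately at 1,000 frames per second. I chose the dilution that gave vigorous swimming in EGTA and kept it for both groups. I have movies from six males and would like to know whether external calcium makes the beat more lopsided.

Your preparation suits the question, and you can go on to the analysis. Choosing conditions in EGTA causes trouble when sperm have been stripped of their membranes and run on ATP from the bath. There, a concentration that drives a brisk control beat can leave the calcium group motionless, so ATP has to be chosen in calcium. Your cells are intact and supply their own ATP, which leaves you no added nucleotide to titrate.

Use the same interval after activation for every movie, since zebrafish sperm slow down quickly. Pick flagella that stay in focus, and trace five or more frames covering a full beat. For each cell, pool the tangent angles and fit θ(s) = κs + b, where s is distance along the flagellum. Take |κ| as the asymmetry, and check that the residuals swing evenly about zero. If they are skewed, fit the flagellar regions separately.

Compare the two buffers within each male, and give percent motility and frequency too. Describe any difference as an effect of external calcium, since that is what you controlled.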